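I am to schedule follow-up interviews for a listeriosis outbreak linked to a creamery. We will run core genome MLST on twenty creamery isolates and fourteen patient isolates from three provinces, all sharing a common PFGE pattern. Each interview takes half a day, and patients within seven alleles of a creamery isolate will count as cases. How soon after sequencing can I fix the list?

My list would treat closeness as proof of a shared source. But one lineage can settle in several unconnected places, and diversify in each, until some members of a group differ more from each other than from an outsider.

A common pattern could well live at another dairy. Its patient might pass my cutoff, and that food history would then muddy our traceback. UPGMA wouldn't rescue me, since it assumes equal rates and can join a close outsider before a divergent member.

So the list must wait for clade membership, however small the distances. I'll add unrelated PFGE-matched isolates and an outgroup, and build a rooted neighbor-joining tree from assembly-based allele calls. Patients in the clade holding the creamery isolates and linked cases get provisional bookings. I'll fix the list once whole-genome MLST agrees, the known unrelated isolates fall outside, and I've weighed the exposure evidence already available.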